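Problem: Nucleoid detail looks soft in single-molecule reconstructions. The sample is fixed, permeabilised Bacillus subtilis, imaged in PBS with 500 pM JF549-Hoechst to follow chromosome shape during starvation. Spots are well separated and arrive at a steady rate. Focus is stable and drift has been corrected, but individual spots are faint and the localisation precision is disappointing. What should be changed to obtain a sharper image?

Likely cause: PBS may be costing you photons. Transient binding supplies the blinking, so these probes need no switching buffer. They are nevertheless brighter in Tris with cysteamine (MEA), and localisation error scales roughly as 1/√N for N photons. Binding times stay similar, so worry about thiol-induced dark states is no reason to leave MEA out.

Remedy: Prepare fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusting to pH 8.0 after adding the MEA. No oxygen scavenger is required. Keep your probe concentration. Also consider JF503-Hoechst, which benefits most, with an error about a third smaller than in PBS.

Check: The evidence comes from fixed E. coli, so confirm the benefit in Bacillus. Image the same cells in both buffers at identical settings, with at least three washes between them. Compare photons per frame and nearest-neighbour (NeNA) precision before merging consecutive localisations. Make sure that events have not shortened and that their rate stays steady, then merge for the final image.

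Exception: With PAmCherry, use thiol-free 150 mM Tris at pH 8.0.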